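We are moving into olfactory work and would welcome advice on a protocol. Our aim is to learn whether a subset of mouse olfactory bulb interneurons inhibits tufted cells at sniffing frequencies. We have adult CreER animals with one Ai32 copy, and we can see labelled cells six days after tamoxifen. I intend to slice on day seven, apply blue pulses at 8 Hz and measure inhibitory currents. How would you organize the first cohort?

Move the main recordings to at least three weeks after tamoxifen. Photocurrent from this allele can keep growing for weeks, probably as opsin accumulates. At one week, expect that visible cells may stay below threshold, leaving connected tufted cells silent.

You can estimate a pulse's effect with ΔV ≈ I × R × (1 − exp(−t/τ)). For an illustrative current of 10 pA, input resistance of 1 GΩ, pulse of 5 ms and membrane time constant of 30 ms, that is just 1.5 mV.

The three-week figure comes from one spinal line induced in juveniles, so your adult bulbs need their own calibration. Hold labelled cells at −70 mV, measure peak current during 500 ms of light, and plot it against days since induction. Choose an interval that supports spiking and keep it equal across groups.

Next, measure spike probability and jitter from rest at 0.1, 2, 8 and 10 Hz with your experimental illumination. Use 8 Hz only if the interneurons keep up, because dropped spikes would resemble synaptic depression.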